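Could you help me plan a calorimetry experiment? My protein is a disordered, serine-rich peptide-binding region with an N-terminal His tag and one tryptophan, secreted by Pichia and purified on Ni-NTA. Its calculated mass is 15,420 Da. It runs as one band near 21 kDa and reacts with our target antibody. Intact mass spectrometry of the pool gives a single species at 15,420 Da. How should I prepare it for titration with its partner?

You can treat this as the full-length protein and prepare it normally. A high band from yeast medium is a concern when O-linked mannose might be disguising a cleaved chain, which can stick to nickel even without its tag. Your intact mass matches the complete, unmodified construct, so it accounts for both ends and leaves no room for sugar. The modest gel shift is ordinary for a disordered protein.

Dialyse the protein and its partner against the same batch of buffer, using a membrane that retains both. This removes imidazole and limits heats from buffer mismatch. Keep the dialysate for dilutions and blanks.

Spin out any aggregates and measure absorbance at 280 nm. Divide by the path length and the molar extinction coefficient calculated from the whole tagged sequence to obtain molarity. Use 15,420 Da for any conversion to weight.

If the affinity is unknown, start with about 20 µM protein in the cell and 200 µM partner in the syringe. Titrate partner into buffer as well, subtract that dilution heat, and fit the binding curve.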